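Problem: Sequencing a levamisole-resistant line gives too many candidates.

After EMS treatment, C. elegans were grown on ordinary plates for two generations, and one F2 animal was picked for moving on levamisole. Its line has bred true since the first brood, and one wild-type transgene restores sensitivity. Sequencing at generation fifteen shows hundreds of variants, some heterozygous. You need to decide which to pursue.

Solution: Subtract parental variants and keep homozygous changes, starting with the rescuing gene. Confirm the best allele by recreating it.

This filter can mislead when the founder was selected in the F1. Such an animal may depend on two heterozygous recessive mutations, one of which later fixes while its partner in an essential gene disappears. That calls for sequencing the earliest stock and keeping heterozygous calls, despite single-gene rescue.

Your founder was an F2 that bred true immediately, as expected of an ordinary recessive homozygote. The sequence you already have is suitable.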